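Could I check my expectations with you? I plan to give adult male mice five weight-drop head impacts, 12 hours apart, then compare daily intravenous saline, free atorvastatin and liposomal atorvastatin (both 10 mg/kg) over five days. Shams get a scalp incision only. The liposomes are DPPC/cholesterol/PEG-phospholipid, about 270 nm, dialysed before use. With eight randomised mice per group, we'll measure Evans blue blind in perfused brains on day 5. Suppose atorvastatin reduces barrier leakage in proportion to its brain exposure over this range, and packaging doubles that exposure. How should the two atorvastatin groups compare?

Your liposomal group differs from the free-drug group in receiving lipid as well as greater brain exposure, and subtracting saline won't cancel a lipid effect. Liposomes can activate complement or be taken up by phagocytes, which could alter leakage. To erase the expected advantage, though, the carrier would have to worsen leakage by as much as free atorvastatin improves it. That is unlikely for PEGylated DPPC/cholesterol, a fairly inert composition. Empty liposomes would help establish attribution, but their absence doesn't change the prediction.

Dialysis also removes unencapsulated drug, so the doses match only if 10 mg/kg refers to the content measured afterwards. That is worth confirming when you prepare the injections, although your assumed doubling of exposure already accounts for any loss.

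You should therefore expect less Evans blue with liposomal atorvastatin, with about twice the reduction from saline that free drug achieves. For illustration, if saline animals have 100 units above sham and free drug leaves 75, liposomes should leave about 50. The benefit doubles, which need not mean that the dye content halves, and the gap will narrow if leakage approaches the sham baseline.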